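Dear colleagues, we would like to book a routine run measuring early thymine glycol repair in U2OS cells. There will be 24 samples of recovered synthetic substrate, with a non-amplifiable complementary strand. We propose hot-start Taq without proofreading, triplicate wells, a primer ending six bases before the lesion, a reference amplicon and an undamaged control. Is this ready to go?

Thank you for the details. Your design treats reaching the far side of a roadblock as proof that it was removed. Where some traffic gets through anyway, removal is overestimated, most seriously when there has been little of it. Taq crosses thymine glycol enough for unrepaired substrate to look about 6% repaired, which could swamp your earliest samples.

Please order a new test primer first. It should cover the lesion with an A and stop one nucleotide further on. For reasons not yet established, that strengthens discrimination, typically to five or six cycles. Keep your Taq, as proofreading would cut this to about one.

Send the −1, 0 and +2 versions too, with pure damaged and undamaged templates, so that we can confirm the choice. We will then run your samples beside untreated damaged substrate and correct for its background.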